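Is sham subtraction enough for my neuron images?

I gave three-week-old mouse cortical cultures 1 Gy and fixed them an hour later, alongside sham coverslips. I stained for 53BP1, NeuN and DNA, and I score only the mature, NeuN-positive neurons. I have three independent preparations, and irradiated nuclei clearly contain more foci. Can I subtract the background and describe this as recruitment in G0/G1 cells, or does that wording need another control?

Yes, subtraction is enough, and G0 is the more precise term for your cells.

Assigning foci to a phase becomes risky when the scored population can divide between exposure and fixation. A cell damaged in G2 or mitosis then yields two daughters that appear to have responded in G1. That is why cycling cultures need a parallel set with mitosis blocked. Mature cortical neurons are postmitotic, so yours were already out of the cycle when irradiated, and your NeuN gate leaves out any dividing glia. Nocodazole would only disturb their microtubules.

Code the images, apply one focus threshold throughout, and score around 200 intact neuronal nuclei per condition in each preparation. Calculate mean foci per nucleus and the percentage of positive nuclei, then subtract that preparation's sham values. Show all three differences, treating the preparation as your unit of replication.

You can report the increase as radiation-induced 53BP1 recruitment in postmitotic neurons. A single time point won't tell you whether the breaks were eventually repaired.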